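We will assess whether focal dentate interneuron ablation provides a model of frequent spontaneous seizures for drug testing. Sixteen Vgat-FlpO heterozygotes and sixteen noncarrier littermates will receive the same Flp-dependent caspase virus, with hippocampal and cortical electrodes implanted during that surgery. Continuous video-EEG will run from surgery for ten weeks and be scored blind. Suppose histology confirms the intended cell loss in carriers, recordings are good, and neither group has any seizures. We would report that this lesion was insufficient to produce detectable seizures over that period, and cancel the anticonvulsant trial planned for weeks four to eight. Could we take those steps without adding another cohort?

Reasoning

A negative result would mislead chiefly if seizures occurred when or where nobody was recording. Interneuron loss could cause a brief period of seizures followed by compensation, which a conventional recovery gap between injection and monitoring would miss. Here the electrodes go in with the virus and recording starts immediately, so that period is covered. Focal or nonconvulsive seizures could escape video or cortical leads, but the hippocampal electrodes make this much less likely. Failed ablation and poor signals are excluded by the stated histology and recording quality.

The driver line deserves a thought, because an insertion at the Vgat locus might itself alter inhibition, and noncarriers would not control for that. This would complicate the attribution of seizures if carriers had them. With none in either group, it does not undermine the observation that the lesion failed to produce them in these animals.

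Rare or late seizures remain possible. Zero affected carriers out of sixteen puts the one-sided 95 percent upper limit on incidence at about 17 percent, and epilepsy could emerge after ten weeks or after a larger lesion. None of these possibilities contradicts a statement confined to this lesion and this period. Nor would any rescue a drug trial that needs frequent seizures in most animals during weeks four to eight, an interval observed in full. A lowered threshold for provoked seizures would likewise supply no spontaneous events to treat.

Both steps can therefore be taken with high confidence and without another cohort. Report that the lesion was insufficient to produce detectable seizures over ten weeks, and cancel the anticonvulsant trial.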